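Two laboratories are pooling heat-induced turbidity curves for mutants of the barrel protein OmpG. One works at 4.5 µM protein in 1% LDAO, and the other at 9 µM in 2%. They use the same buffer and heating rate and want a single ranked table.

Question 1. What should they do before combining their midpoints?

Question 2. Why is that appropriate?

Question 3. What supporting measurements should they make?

Answer 1. Adopt one protein concentration and one LDAO concentration, and rescan any mutants measured otherwise.

Answer 2. Although the ratios agree, the doubled recipe may give higher midpoints. Additional detergent seems able to overcompensate for additional protein, even when micelles far outnumber barrels.

Answer 3. With one shared mutant, they should span fivefold in protein at 1% LDAO, and eightfold in both components at their existing ratio. The former can push midpoints down while the latter pushes them up. Support from other barrels is limited, so both trends need measuring for OmpG.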